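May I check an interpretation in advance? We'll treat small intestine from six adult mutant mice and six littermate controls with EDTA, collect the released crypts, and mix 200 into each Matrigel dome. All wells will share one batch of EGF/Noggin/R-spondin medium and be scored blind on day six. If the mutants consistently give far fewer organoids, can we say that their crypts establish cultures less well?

Uneven R-spondin activity is what most reviewers would query, but your single batch covers that.

You are also judging animals by the growth of material that is embedded as soon as it's isolated. That misleads when cells depend on settling onto a surface first, possibly to spread and become active, since plating failures then pass for biology. Collagenase/dispase digests of the adult intestinal wall have this trouble. They yield spheroids from only about a third of mice unless given an hour in liquid on set gel before being covered.

Your cultures, however, come from the crypts that EDTA releases, and those grow readily without that step. A consistent deficit would support poorer organoid formation by mutant crypts under your conditions. Mix them straight into Matrigel, keep R-spondin in the medium, and compare the counts with each mouse as one replicate.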